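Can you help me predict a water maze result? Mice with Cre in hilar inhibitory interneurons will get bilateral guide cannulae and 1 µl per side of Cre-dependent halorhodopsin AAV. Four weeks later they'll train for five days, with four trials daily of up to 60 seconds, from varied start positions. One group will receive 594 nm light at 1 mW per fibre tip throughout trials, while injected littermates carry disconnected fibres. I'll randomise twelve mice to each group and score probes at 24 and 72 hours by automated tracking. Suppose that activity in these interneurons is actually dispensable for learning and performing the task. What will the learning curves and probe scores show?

The groups should look alike, apart from sampling noise. Escape latencies should fall together, from roughly 45–55 seconds to roughly 15–25 by day five. Both groups should spend well above the chance 25% of probe time in the target quadrant at 24 hours, with a similar, probably weaker, preference at 72 hours.

If these neurons are dispensable, silencing them costs the mice nothing. Only one group receives light, so heating could in principle separate the groups, but 1 mW at 594 nm for at most a minute should warm tissue by only a few tenths of a degree or less. That is too little to plausibly alter navigation, and both groups share the surgery, virus and opsin expression.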